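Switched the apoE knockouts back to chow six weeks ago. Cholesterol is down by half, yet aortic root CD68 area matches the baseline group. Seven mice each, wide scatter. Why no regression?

Most likely, cholesterol hasn't fallen far enough. ApoE knockouts on chow still run at around 400 to 600 mg/dL and keep building plaque, so a diet switch usually slows progression without reversing it. Regression generally needs levels below about 200 mg/dL, and these mice also lack the apoE that helps macrophages unload cholesterol. Matching baseline may actually be a benefit, but you'd need a group kept on the Western diet to show it.

The next possibility is that the scatter hides a real change. If your standard deviation is 30% of the mean, seven mice per group can reliably detect only a drop of about 50%. Section level and mixed sexes can add considerably to that noise. Finally, the plaques may have remodeled, gaining collagen and losing lipid while total CD68 area stayed the same.

Look at the absolute cholesterol values first, since anything around 400 or above makes your result unsurprising. Then requantify blind, averaging five or six sections per mouse at matched distances from the valve leaflets, with both groups stained together and one threshold. Report CD68 as both absolute area and a percentage of plaque, and add picrosirius red and, if the sections are frozen, Oil Red O. A lower macrophage fraction with more collagen would suggest stabilization. Lipid-loaded smooth muscle cells also express CD68, so it isn't a pure macrophage count.

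Next time, use 12 to 15 mice of one sex per group, with baseline, continued-diet and regression arms matched on cholesterol before the switch. Combine chow with liver-directed AAV8 expressing apoE, confirm at two weeks that cholesterol is near normal, and harvest four to six weeks later.

If you can change models, LDL receptor knockouts are simpler, because chow alone brings them to around 200 to 300 mg/dL after 12 to 16 weeks of Western diet. Adding an ApoB antisense oligonucleotide takes them lower if needed. Expect macrophage content to fall well before plaque size does.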